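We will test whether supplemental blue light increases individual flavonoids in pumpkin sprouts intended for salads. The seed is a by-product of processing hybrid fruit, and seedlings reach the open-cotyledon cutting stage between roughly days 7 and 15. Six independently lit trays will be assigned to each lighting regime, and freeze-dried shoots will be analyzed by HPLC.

Shoots will be cut daily into predefined early and late windows, with each tray's two cohorts weighed and extracted separately. Seedlings reaching one stage a week apart may differ more than the treatments do and react differently to light, so a composite could mask or mimic an effect.

We will fit light, cohort and their interaction, with tray random, and present lighting effects within cohorts beside their dry-mass shares. Support for this precaution is slight and concerns salted melon, so a pilot will check whether pumpkin cohorts differ in composition or response.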